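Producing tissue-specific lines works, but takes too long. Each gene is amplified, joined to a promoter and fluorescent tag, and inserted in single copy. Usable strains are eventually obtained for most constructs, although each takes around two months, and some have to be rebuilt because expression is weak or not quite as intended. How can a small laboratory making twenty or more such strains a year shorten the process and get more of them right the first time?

Assuming these are C. elegans strains, I would move to recombinase-mediated cassette exchange at one or two well-characterised landing sites, supplied by a modular plasmid library. Insertion is efficient enough to need relatively few injected animals, and three to four weeks from design to verified strain is a reasonable target.

Build sequence-verified promoters, tags and 3' UTRs for Golden Gate or SapTrap assembly, so that only the gene changes. Order synthetic coding sequences where affordable, use whole-plasmid sequencing, and inject four to six constructs per batch.

To reduce rebuilds, test each promoter and UTR pair once with a plain fluorophore at your landing site. Optimise codons and include about three synthetic introns, since this improves expression and avoids enhancers hidden in native introns. Check for targeting signals before choosing which end to tag, and use an SL2-linked fluorophore if you only need to mark expressing cells. For doubtful somatic constructs, inspect array-bearing F1s a few days after injection, which reveals the pattern but not the eventual brightness.

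If you often put the same genes into several tissues, cGAL drivers and UAS effectors let you make combinations by crossing, although levels won't be native. Outsourcing is better when injection time is the bottleneck. Whichever you choose, keep two independent lines per construct and freeze both immediately.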